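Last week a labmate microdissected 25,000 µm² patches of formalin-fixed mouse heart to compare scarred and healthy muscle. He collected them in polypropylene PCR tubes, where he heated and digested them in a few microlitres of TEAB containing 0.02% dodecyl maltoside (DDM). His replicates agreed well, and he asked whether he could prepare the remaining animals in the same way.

Tiny protein samples suffer adsorption losses that depend on the surface they touch. In droplets hanging from Teflon, there is probably so little adsorption that DDM has nothing to offer, and it can lower identifications. Reports on that are mixed, so anyone using such a chip should compare matched regions with and without it. These heart samples, however, are processed in polypropylene tubes, where detergent helps keep protein off the walls. He should retain the DDM and proceed, preparing scarred and healthy regions together with the usual blanks.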